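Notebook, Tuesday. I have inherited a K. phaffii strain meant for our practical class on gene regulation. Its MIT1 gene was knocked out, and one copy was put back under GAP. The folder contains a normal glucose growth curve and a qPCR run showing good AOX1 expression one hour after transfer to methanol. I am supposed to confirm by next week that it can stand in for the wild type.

Reassuring numbers like these arise because Mit1 made on glucose gives a head start. Native MIT1 then surges on methanol, leaving a single GAP copy behind. I should expect weaker AOX1 and DAS later, and slow growth.

I can't approve it yet. I'll compare one, two and three verified copies with a native-promoter complement, sampling RNA hourly to four hours and growth and formaldehyde over days. I'll keep the lowest dosage matching control growth and clearance. If the class varies methanol concentration, I'll use the native promoter, since extra copies won't recover that response.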